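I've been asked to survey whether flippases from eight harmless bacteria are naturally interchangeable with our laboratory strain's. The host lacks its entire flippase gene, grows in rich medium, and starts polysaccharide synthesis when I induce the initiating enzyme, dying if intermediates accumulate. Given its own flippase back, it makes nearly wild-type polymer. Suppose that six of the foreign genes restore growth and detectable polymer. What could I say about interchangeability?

Residual host flippase is the obvious objection, but the whole gene is gone.

What bothers me more is inferring equivalence from an outcome that can't get any better than "alive". Once enough activity is present, more is invisible, and enough may be very little. I'm reminded of the faint sounds emitted by a mouse's inner ear, which can hold up in old age despite extensive loss of outer hair cells. The reason is unsettled, though the remaining cells may suffice.

Reading flipping capacity from colonies would be like reading cell numbers from those sounds. I would exaggerate how freely these enzymes swap substrates. Selected flippase variants that rescue under induced initiation often fail under native control, and I should suspect as much of natural homologues. It's tempting to think that nearly normal yield leaves only slightly more work to do in wild type, but that yield describes the host's efficient enzyme.

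I could therefore claim six rescues in the induced strain, with interchangeability unresolved. To settle it, I'll quantify polymer per cell mass, then put all six individually at the native flippase locus in a strain with native initiation, keeping an inducible host flippase on during construction. I'll plate serial dilutions with and without inducer beside a native-flippase control. Any that pass must still grow and make polymer with the inducible copy deleted, and I'll report the two backgrounds separately.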